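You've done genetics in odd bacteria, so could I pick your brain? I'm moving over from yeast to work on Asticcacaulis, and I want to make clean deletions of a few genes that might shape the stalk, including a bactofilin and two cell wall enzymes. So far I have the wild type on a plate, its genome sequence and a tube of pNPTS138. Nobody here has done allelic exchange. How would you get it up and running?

I'd borrow the Caulobacter method, using PYE at 26 to 30 °C. Freeze your wild type first, then check that it tolerates 3% sucrose and find the kanamycin concentration that stops growth, trying 5 to 25 µg/ml.

Clone 600 to 1,000 bp flanks into pNPTS138, retaining a few codons at each end in frame. Mate it in overnight from E. coli WM3064 on PYE with 0.3 mM diaminopimelate, then select on kanamycin without the supplement to remove the donor. Electroporation is your fallback.

Grow two verified integrants overnight without antibiotic, plate dilutions on sucrose, and screen about 24 kanamycin-sensitive colonies with primers outside the flanks. Always patch first, because sacB often mutates. Allow three to five days per plating.

Start with the bactofilin, which is probably dispensable. If an enzyme yields only wild type, retry with a complementing copy. PYE's low osmolarity might hinder recovery of some envelope mutants, so run that retry in both PYE and M2G minimal medium, provided your wild type grows on it.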